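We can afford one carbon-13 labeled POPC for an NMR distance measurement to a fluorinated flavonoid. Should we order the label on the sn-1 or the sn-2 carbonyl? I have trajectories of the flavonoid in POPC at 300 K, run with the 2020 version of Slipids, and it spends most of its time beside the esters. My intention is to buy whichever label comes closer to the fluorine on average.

Hold the order until you have checked those carbonyl positions. Despite better headgroups and an unchanged area, the 2020 version places the esters level and worsens sn-1 order error about fourfold. Simulate pure POPC with it and with the original. Look for an sn-1 ester deeper than sn-2 beyond block-averaged uncertainty, upper-chain order matching NMR, and sn-1 C2 and C3 hydrogen pairs agreeing within 0.02. The original should do better. Whether your ranking changes is unknown, so recalculate the fluorine distances with both, and follow the better-validated version if they disagree.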